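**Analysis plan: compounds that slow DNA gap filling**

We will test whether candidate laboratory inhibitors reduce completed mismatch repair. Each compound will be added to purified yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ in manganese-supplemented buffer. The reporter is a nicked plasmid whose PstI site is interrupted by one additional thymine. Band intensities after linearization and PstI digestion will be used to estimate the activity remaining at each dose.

Every dose, including vehicle, will have a partner reaction missing polymerase alone. PstI nicks the unrepaired reporter's insertion-free strand, so nearby Mlh1-Pms1 incisions opposite it generate fragments even when synthesis is fully inhibited. Partners must retain Msh2-Msh6 to capture this.

We will calculate 100 × fragments / (fragments + full-length linear DNA), report both values, and take complete minus partner as approximate repair.

Reactions lacking Msh2-Msh6 will not be subtracted, because increased polymerase δ strand displacement can exaggerate background. Mispair dependence will instead be judged by loss of repair with binding-defective Msh2-Msh6(F337A).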